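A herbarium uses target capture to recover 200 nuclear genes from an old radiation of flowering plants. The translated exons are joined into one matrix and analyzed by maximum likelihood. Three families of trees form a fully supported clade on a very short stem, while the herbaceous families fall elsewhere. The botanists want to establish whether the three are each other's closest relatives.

Most people would first drop the longest branches and add loci. To see why that falls short, consider how the matrix arose.

A site changing at rate r escapes substitution over time t with probability exp(−rt). Two independent lineages both escape with probability exp(−(r₁ + r₂)t), which is greatest for the slowest pair, whatever their kinship. Fast lineages meanwhile acquire chance matches. An imperfect model can join those, leaving the slow families together. Rate differences often extend across the genome, so more loci can reinforce the error, and moderately fast families can sustain it after the extremes are gone.

The test must therefore measure divergence apart from the topology. Tally unique substitutions at nearly invariant positions. Separately attach 100 random sequences of matching length and average composition by parsimony, delete branches receiving at least 5%, and repeat about four times. Recheck using each remaining family's slowest representative.

If the three families remain least diverged, their clade is indistinguishable from artifact, although possibly true. These diagnostics rest mainly on single-protein experience, so seek shared indels as corroboration.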